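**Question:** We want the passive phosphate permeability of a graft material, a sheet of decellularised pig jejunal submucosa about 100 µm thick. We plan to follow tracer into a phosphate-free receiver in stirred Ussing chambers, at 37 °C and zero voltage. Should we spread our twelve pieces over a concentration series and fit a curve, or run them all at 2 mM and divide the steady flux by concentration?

**Best answer:** Dividing credits everything that crosses to diffusion, and a total overstates any one process if a second feeds into it. Enzymologists meet this with Sirt4, whose activity looks too high when judged by cofactor breakdown, because one substrate also triggers breakdown without being converted.

In living mouse jejunum, the second process is transport through cells. Even saturated, scarce carriers can supply much of the phosphate flux at 2 mM, so there you would reverse the gradient before calling it passive.

But that requires cells, and your sheet is decellularised. With no epithelium to pump anything, phosphate simply diffuses through the wet matrix, and a concentration series has no carrier component to uncover. Run all twelve at 2 mM, divide steady flux per unit area by donor concentration, and report passive permeability.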